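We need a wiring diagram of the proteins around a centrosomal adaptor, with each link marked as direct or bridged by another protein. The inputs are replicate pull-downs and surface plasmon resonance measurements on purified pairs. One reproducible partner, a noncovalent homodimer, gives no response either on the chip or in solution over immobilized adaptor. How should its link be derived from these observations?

Split the immobilized dimer and reinject adaptor before assigning this link. Response requires exposed sites. Lysate may supply free subunits, whereas purified dimers conceal their interface in either orientation, so direct binding can read zero.

A sparsely coupled dimer usually has one tether. Releasing its other subunit therefore gives R(after) = R(before)/2. Apply 10 mM glycine for 30–60 seconds, working from pH 3 toward 2, until that holds in running buffer. Specific, dose-dependent binding then supports a direct link. Without halving, leave it unassigned. Precedent is slim, so check an unrelated acid-treated protein too.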